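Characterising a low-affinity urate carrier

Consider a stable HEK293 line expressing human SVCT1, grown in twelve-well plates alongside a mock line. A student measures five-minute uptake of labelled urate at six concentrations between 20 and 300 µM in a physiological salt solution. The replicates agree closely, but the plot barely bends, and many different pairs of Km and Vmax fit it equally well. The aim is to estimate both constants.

First compare uptake of 10 µM urate at pH 7.4 and pH 10, expecting it to be about equal. This tolerance makes the curve possible, since alkaline buffer dissolves 1.5 mM urate. Discounting activity for dianion formation and alkaline stress would wrongly exclude that option, because brief SVCT1 assays do not show the predicted loss. The supporting evidence is limited, however, and does not extend to long exposures or other carriers.

Use sodium-matched Krebs–Ringer buffers, with 20 mM CAPS at pH 10, and stay within linear uptake. Obtain clearance by dividing cellular counts per milligram per minute by counts per microlitre of medium. Subtract mock clearance at each pH and put a confidence interval on the ratio.

Given a ratio near one and intact cells, extend the series at pH 10 and fit clearance × S = Vmax × S/(Km + S). Otherwise, report neutral clearance alone. The fitted constants apply to pH 10, and the human Km, lying near the top concentration, will remain imprecise.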